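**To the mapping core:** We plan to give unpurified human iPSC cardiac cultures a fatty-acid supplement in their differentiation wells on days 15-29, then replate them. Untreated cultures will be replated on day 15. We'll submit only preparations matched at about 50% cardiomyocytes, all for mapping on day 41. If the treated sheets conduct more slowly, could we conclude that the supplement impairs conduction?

**Reply:** Unequal myocyte content would be the standard objection, but you are matching that. Your groups also wait different lengths of time before transfer, and waiting can leave a lasting mark on living tissue. Seedlings kept longer in assay wells, for instance, later show feebler daily rhythms, though the cause is unknown.

Here the treated cells wait an extra fortnight, which takes them past about day 20. Beyond that age, unpurified cardiomyocytes tend to reconnect poorly after dissociation, an equally unexplained effect. Even an inert supplement could therefore appear to slow conduction, so your conclusion wouldn't follow.

A shared mapping age doesn't make up for different dissociation ages. Please replate both groups on day 15, or another common day from 12 to 18, and give the supplement on the final substrate. Keep them there until day 41, which amply covers the 10-day minimum for recovery, and send age-matched undissociated controls with them.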